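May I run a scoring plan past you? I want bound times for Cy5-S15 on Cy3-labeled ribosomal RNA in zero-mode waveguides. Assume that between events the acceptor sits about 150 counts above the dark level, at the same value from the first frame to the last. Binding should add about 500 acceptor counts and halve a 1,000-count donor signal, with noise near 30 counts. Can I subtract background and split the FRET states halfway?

Yes, that plan suits the traces you describe. Halfway cutoffs run into trouble when the acceptor rises or meanders during a recording without any fall in the donor. The ratio then increases without binding, and calls need a separate requirement for donor loss. Your acceptor background holds one value throughout, so subtraction removes it, and your events already change both channels.

Measure the acceptor offset between events and subtract it, along with the donor channel's own background. Omit frames where the donor has blinked or bleached. Then calculate E = A/(A + D) from the corrected acceptor and donor intensities.

With your numbers, free RNA will lie near zero and the complex near 0.5. Noise on the unbound baseline will be roughly 0.03 in efficiency, which leaves a wide margin to the midpoint. There is no need for an additional score or for tuning each trace. Set the cutoff at 0.25, give the overlaid calls the usual look, and take your bound times from the consecutive frames above it.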